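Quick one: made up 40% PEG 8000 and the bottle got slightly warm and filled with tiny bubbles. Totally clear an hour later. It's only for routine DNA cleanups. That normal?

Yes, that's normal, and it's fine to use. PEG releases heat as it hydrates, and the bubbles are air that was trapped in the powder or driven out of solution. They rise slowly because 40% PEG is so viscous.

1. Check the final volume now that it's cool and the bubbles have gone, top up if needed, and mix well by inversion.
2. Store it tightly capped and away from light, in the fridge if you're keeping it for months.
3. Pipette it slowly at room temperature, ideally with a wide-bore tip, because the final PEG concentration sets which DNA fragment sizes you recover.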